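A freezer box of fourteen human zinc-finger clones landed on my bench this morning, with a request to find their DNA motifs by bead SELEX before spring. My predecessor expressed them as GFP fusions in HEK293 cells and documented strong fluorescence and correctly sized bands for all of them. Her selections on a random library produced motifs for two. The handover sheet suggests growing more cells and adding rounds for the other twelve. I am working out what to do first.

Before adding rounds, I should change the protein source. A low yield is ordinary for zinc-finger arrays in human lysate, and her expression checks cannot distinguish useful preparations from useless ones. Wheat germ extract typically works for about half of such proteins, roughly triple the lysate rate, though my leftovers may be harder. Bacterial translation would be a poorer bet.

I will move the inserts into an SP6 wheat germ vector with N-terminal eGFP, adding array-only versions of the big ones. Each selection needs 5 µL of coupled transcription-translation reaction per cycle. I will capture on BSA-blocked anti-GFP beads, wash away extract and template, and bind the library for an hour in zinc-supplemented buffer with about 140 mM KCl at pH 7.

Her two successes will be my positive controls. The advantage is only a rough estimate, so I will run some matched lysates in the same batch. I will count a protein as done when its motif enriches and holds up in an independent assay or a replicate, accepting that some may not bind specific sequences.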